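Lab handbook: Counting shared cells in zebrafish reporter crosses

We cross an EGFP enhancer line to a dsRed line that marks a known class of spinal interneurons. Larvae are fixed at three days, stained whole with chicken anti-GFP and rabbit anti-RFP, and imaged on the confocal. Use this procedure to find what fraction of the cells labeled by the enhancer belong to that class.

1. **Stain EGFP-only siblings with the full antibody mix before counting anything.** This step matters most. Some rabbit anti-RFP antibodies also bind EGFP, so almost every green neuron can look red without containing dsRed. Include dsRed-only siblings, and keep fixation, staining and imaging identical.

2. **Measure red signal in dim through bright EGFP-only neurons.** False signal may be strongest where EGFP is abundant. Red-only neurons in the cross cannot replace this check, since they show only that dsRed gives no green signal.

3. **If the EGFP-only neurons are red, repeat without the anti-RFP primary.** Loss of signal implicates that antibody. Remaining signal points to secondary binding, bleed-through or autofluorescence.

4. **Replace a cross-reacting antibody and repeat the controls.** Alternatively, image native dsRed in spare larvae without anti-RFP, accepting that faint cells may be missed. To compare native and antibody signals in one neuron, use a far-red secondary, because a red one overlaps dsRed emission.

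5. **Set thresholds from the controls, then count.** EGFP-only neurons should score red-negative while dsRed-only neurons stay detectable, so that removing false overlap does not hide real overlap.

6. **Gauge the bias in any earlier counts.** The true shared fraction is p = (f − c)/(1 − c), where f is the fraction of green cells scored red in the cross and c is that fraction in EGFP-only siblings under the same stain. This assumes comparable EGFP levels and complete dsRed detection. If c is near one, the estimate is unstable and you must restain.

The warning rests on a qualitative observation with one antibody in cultured cells. Its strength in larvae is unknown, and many anti-RFP antibodies are specific. You can skip this validation for native fluorescence or for antibodies already validated under these conditions.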